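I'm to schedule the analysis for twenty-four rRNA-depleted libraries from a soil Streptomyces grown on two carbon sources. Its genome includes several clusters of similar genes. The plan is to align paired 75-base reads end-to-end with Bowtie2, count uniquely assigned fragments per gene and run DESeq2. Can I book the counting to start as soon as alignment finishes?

Short reads from neighbouring, similar sequences make me pause. Software allowed to leap long distances can put half a read on each copy and report an intron. STAR and HISAT2 do this, especially in depleted brain libraries, where I would allow time to screen junctions for flanking similarity and copy number.

That error needs an aligner that proposes introns. Bowtie2 doesn't perform spliced alignment, so however alike these genes are, it will produce no splice junctions, false or otherwise. There will be nothing for a junction screen to examine.

I'll book counting directly after alignment, with the routine mapping checks, and schedule DESeq2 to follow.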